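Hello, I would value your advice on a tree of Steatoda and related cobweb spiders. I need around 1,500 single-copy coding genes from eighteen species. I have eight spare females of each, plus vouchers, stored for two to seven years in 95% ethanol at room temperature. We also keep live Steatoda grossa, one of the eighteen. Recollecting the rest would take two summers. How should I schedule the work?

Schedule an RNA pilot first, as it could save both summers. Years in 95% ethanol leave cobweb spiders capable of yielding thousands of shared single-copy genes, provided the extract is good, and your spares allow for any that are not. Sacrifice a few stored S. grossa of differing ages and one live female. Grind each whole, extract with TRIzol, check quality by capillary electrophoresis, and sequence amplified cDNA from the passes. Using equal read counts, compare complete conserved (BUSCO) genes and orthologs. If stored and fresh are close, move on to the other seventeen species with the same protocol.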